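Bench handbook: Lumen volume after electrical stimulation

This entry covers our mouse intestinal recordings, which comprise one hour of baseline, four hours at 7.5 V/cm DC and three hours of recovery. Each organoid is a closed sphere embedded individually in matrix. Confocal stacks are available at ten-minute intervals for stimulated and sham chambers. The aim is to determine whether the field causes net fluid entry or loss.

Read net fluid movement directly from lumen volume relative to sham. Migration needs suppressing when domes are attached to a monolayer, whose movement in a field can deflate them despite inward transport. These organoids are individually embedded and have no adjoining sheet to pull on them, so the standard procedure applies.

1. Select organoids whose entire lumen is visible at baseline. Choosing before you view the response prevents a bias toward dramatic swelling.
2. Outline the lumen in each slice, sum the areas, and multiply by slice spacing. Using the inner boundary keeps wall thickness out of the measurement.
3. Divide each volume by its mean baseline value, because organoids start at different sizes.
4. Examine sudden collapses and record ruptures separately, because fluid lost through a tear does not measure transport.
5. Compare stimulated and sham curves across independent preparations, since organoids can also swell spontaneously.
6. Report enlargement beyond sham as net fluid entry, which is the expected response. Volume alone does not identify the mechanism, so test ion transport blockers before naming a pathway.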